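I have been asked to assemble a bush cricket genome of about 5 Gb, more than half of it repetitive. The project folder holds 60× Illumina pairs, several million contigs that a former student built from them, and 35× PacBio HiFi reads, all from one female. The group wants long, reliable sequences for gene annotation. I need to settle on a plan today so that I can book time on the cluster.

My first thought is to assemble the long reads directly. Do those millions of contigs need attention before I do?

They would if I had only about 10× of noisy long reads and needed DBG2OLC. That program finds overlaps between long reads through the short-read contigs they share. Collapsed repeats then link unrelated reads, while erroneous and tiny contigs make poor anchors, so I would plot depth against length and keep only reasonably long contigs in the single-copy band.

But these are HiFi reads at 35×. They are accurate and deep enough to be overlapped by their own sequence. No short-read contig will serve as an anchor, so none can create a false link, and filtering them would change nothing. I will go ahead in the ordinary way.

First, I will check the HiFi length distribution and remove reads with leftover adapter. A k-mer spectrum will give me estimates of genome size and heterozygosity.

Second, I will run hifiasm with its default settings on a large-memory node and export the primary contigs.

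Third, I will compare total length with the size estimate, calculate N50 and run BUSCO. If excess length and duplicated genes suggest that both haplotypes remain, I will confirm that from read depth and purge the redundant copies.

Fourth, I will map the Illumina pairs back as an independent check, looking for high proper pairing and single peaks in depth and insert size. I will not polish with them by default, since the consensus should already be accurate and mismapped short reads can damage repeats.

Finally, I will screen for contaminants, soft-mask the repeats and hand the assembly over for annotation. The student's contigs can stay in the archive, and I will book the node for hifiasm.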